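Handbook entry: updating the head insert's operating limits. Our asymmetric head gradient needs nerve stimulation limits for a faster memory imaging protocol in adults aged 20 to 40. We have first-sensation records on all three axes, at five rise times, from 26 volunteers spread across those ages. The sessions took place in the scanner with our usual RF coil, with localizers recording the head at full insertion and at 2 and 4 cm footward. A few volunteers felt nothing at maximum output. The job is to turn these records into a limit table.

Fit these records and use the result in the ordinary way. Extra measurements are needed when limits come from a bench setup with unverified head position, or from volunteers older than the intended participants. Footward displacement and age both raise thresholds, especially on the face-stimulating left-right axis, so such limits can be too high. Here the records already come from the scanner, at imaged positions and the right ages.

1. Code every presentation as felt or not felt. Keep the volunteers who felt nothing at maximum output, because dropping them would pull the threshold down.

2. Attach each person's age and the glabella's offset from isocenter, and subtract the mean of each. This lets you evaluate the fit for a chosen age and position.

3. For each axis, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. P is the probability of sensation, τ is rise time, G is amplitude, and the φₖ are the two centered covariates. Express τ and G as zero-to-peak values, since mixing conventions would misstate the limits.

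4. Compute the median threshold, G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2. Evaluate it at full insertion and the young end of the range, where participants are expected to be most sensitive.

5. Compare the fitted probabilities with the observed responses at each rise time. This routine check catches a poor fit before it reaches the table.

6. Set the operating limits under the lab's usual comfort and safety policy, remembering that half of people feel stimulation at G50. Record the ages and positioning that the table covers, so later users know when it applies.

No bench-to-scanner reduction or new recruitment is called for. Either would cost performance or time to correct a mismatch that these records do not have.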